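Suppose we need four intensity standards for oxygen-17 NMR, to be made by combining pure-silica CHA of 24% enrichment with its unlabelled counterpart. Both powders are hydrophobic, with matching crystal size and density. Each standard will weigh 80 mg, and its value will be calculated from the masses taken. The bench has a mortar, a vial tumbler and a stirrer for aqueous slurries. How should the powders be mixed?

Segregation, the familiar hazard of blending, is unlikely with particles so well matched.

Calculating a value from masses, though, presumes that no label escapes during preparation. A mixing medium containing the same element can defeat this, because even slight penetration lets atoms change places as bonds break and rejoin.

A slurry would pass oxygen-17 to water that is then discarded. The standards would be weaker than stated, making every unknown appear too highly enriched.

Pure-silica CHA exchanges with liquid water despite its hydrophobicity. The process shows within hours and reaches nearly half of the oxygen after a week of stirring, while diffraction gives little warning. We therefore dry the powders, weigh them and tumble them together without liquid, then store the blends in a desiccator. Any standard that later gets wet must be dried and recalibrated, by short-flip-angle intensity per milligram, against one that has stayed dry.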